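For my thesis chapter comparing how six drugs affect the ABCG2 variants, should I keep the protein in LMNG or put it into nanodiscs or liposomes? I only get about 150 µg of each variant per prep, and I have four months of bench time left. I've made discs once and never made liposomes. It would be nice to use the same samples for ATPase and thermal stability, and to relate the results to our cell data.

I'd use nanodiscs. ABCG2 in detergent often shows weak drug stimulation, and micelles soak up hydrophobic drugs, so LMNG could hide the differences you want. Liposomes often give the clearest stimulation, but learning to make them would cost time and protein, and they are awkward for melting curves.

Give yourself three weeks to pilot wild type. Start with MSP1D1 and brain polar lipid plus cholesteryl hemisuccinate at about 4:1 by weight, since ABCG2 activity depends on sterol. Try a molar ratio near 1:5:100 of dimer to MSP to lipid, plus one with more lipid. LMNG comes off slowly, so use fresh Bio-Beads overnight. Remove empty discs through the transporter's tag, then run SEC. Look for reproducible stimulation by estrone sulfate and inhibition by Ko143 before committing the variants.

Budget on recovering 30 to 50 µg per prep. At 0.2 µg per well in a small-volume phosphate assay, six drugs at eight concentrations in duplicate take about 20 µg. Duplicate nanoDSF runs with vehicle and one concentration of each drug take another 15 to 30 µg, so one prep will only just cover both. Aim for three preps per variant, and trim the variant list if that won't fit into ten weeks. MSP contributes fluorescence and many ABCG2 drugs absorb or fluoresce, so include empty discs and drug-only controls in the pilot.

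If the scaffold obscures the transition, keep ATPase in discs and do stability in LMNG, reserving about 25 µg beforehand. If the discs are active but barely respond to drugs in either direction, liposomes become worth trying, ideally with someone who makes them routinely. If recovery is the obstacle, LMNG with cholesteryl hemisuccinate still gives a defensible comparison.

To relate this to your cells, compare each drug's changes relative to wild type, allowing for surface expression. Absolute potencies won't match, and drug rankings may not either, since some transported drugs barely stimulate ATPase or even lower it. Topotecan, for example, stimulates ABCG2 in liposomes but can slow it in discs, probably because the high basal rate there outpaces the drug-loaded cycle. So report absolute rates alongside fold changes, and check for efflux in your cells before calling a drug that lowers the rate an inhibitor. If a conclusion hinges on that direction, repeat that drug in liposomes.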